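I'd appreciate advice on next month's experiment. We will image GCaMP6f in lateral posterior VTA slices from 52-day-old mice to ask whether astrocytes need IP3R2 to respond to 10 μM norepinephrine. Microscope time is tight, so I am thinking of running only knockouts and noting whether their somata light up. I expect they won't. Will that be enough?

Book wild-type littermates first. Some labs see strong VTA responses and others see none, so dark knockouts are uninterpretable until your wild types respond. If those stay dark too, run hippocampal slices as a positive control.

Also, most knockout somata can light up, holding a level near one third of the wild-type oscillation height. Merely noting activation would overlook that reduction. Image both genotypes alike, normalize to pre-drug fluorescence with (F − F0)/F0, and compare responding cells by peak height, first-minute area and shape.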